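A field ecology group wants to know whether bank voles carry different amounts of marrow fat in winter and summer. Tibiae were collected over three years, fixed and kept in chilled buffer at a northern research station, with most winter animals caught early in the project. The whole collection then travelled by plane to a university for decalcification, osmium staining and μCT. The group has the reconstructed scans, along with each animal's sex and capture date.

Inspect each tibia's cortex, and compare seasons for proximal and total fat using only unbroken bones. The reason lies in how the signal arises.

A scan records the fat present at death minus whatever escaped afterwards. Averaging by season gives:

Observed winter-minus-summer difference = true difference − (mean winter loss − mean summer loss).

Simply thresholding everything assumes that the bracket is zero. Yet mouse tibiae stored for years and flown can rupture in the upper shaft and spill enough marrow to mask a strong effect. The winter bones waited longest, so damage could imitate winter depletion or cancel a winter gain. Support for this is limited, comes from mice and proves neither storage nor flight causal, so the voles need their own check.

Since loss may follow handling, first attach storage time, transport and batch to every specimen. Since a drained bone resembles a lean one, next look for the opening itself. With season concealed and the faint wall displayed, search successive cross-sections for a split with marrow absent or spilling out. Slender vascular canals and low signal alone are not ruptures. Fix these labels before interpolated outlines cover any holes.

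Since the loss is local, divide the cavity at the tibia-fibula junction, starting the proximal part at the growth plate. Using a common threshold, calculate fat as stained voxels × voxel volume, and its percentage as 100 × fat / cavity volume. The cavity persists after emptying, so this ratio restores nothing. Likewise, a full distal compartment says nothing about losses above it.

Now count ruptures by season, sex and handling, and contrast broken with unbroken bones within season and sex. If only proximal and total values drop, undamaged distal regions can stay. Restricting the other outcomes to intact bones removes the bracket. Present ruptured specimens separately, with counts for each region.

Loss cannot be negative, so a season without intact bones gives only minimum proximal and total values and cannot establish equality. If unfixed opposite tibiae were frozen, Adipoq and Fabp4 qPCR offers a rough cross-check.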